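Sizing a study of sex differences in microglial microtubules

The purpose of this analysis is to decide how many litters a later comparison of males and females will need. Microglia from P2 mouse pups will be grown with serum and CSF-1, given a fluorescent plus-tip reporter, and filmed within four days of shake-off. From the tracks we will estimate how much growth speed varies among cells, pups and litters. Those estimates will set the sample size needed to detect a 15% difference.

Deliver the reporter with single-stranded AAV-DJ two days before filming, using CBh-driven plus-tip eGFP at an MOI of 5 × 10^4. In these cultures, that interval gives enough expression to track growing microtubules. Budgeting 5-7 days for a microglia-evolved capsid would overrun our culture window.

Because results differ between labs, the first litter will also supply untreated, virus-only and LPS-treated (5 µg/mL) wells. At 48 hours we will score fluorescent fraction, comet trackability, survival, and Nos2, Ptgs2 and Il1b expression. We expect usable comets, with virus-only cells resembling untreated cells in survival and markers. A failure will prompt a change of dose or lot, followed by mRNA or a specialized capsid only if it persists.

Delivery conditions will then be held constant, since changing them would confound labeling with variation among litters. We will record 300 spinning-disk frames at one per second on the second day after infection, fit per-cell median speeds with sex as a fixed effect and pups nested within litters, and choose the smallest litter count giving 80% power.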